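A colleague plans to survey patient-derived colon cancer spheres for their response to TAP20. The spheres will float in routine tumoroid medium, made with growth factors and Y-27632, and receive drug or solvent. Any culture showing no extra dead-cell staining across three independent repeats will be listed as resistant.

Add spheres grown without Y-27632, with their own drug and solvent wells. The supplement removes the core death that TAP20 otherwise causes, so all three repeats could agree and still miss a response. Because laboratories' findings differ, make this comparison for each culture, checking that solvent controls remain viable and growing.

Where both media give negatives, examine TP53 and confirm blockade of starvation-induced ATF4. Keep glutamine restriction exploratory, as inhibiting GCN2 can protect starved cells or kill them. List no culture as resistant from the routine medium alone.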